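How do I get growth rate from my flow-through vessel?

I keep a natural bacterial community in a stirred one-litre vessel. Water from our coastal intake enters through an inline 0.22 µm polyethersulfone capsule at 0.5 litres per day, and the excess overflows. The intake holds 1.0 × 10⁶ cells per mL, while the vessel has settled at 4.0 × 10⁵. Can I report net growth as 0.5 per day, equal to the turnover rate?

That equality requires a feed without cells, and yours probably delivers about a tenth of the intake's prokaryotes. Some of what washes out is being replaced by new arrivals.

At steady state, net growth is

µ = d × (1 − fN/C),

where d is turnover rate, N is intake abundance, C is vessel abundance and f is the fraction passing the capsule. Use f = 0.12 for polyethersulfone until you have measured it, allowing 0.09-0.15. Your feed then carries about 1.2 × 10⁵ cells per mL, giving µ = 0.5 × (1 − 0.3) = 0.35 per day, with a range of roughly 0.31-0.39.

That default comes from only a little coastal work, and membrane material matters. Count the water on both sides of your capsule at a realistic filtered volume, and repeat as the intake water changes. Set the cytometer threshold to include dim cells, and don't subtract the feed as a blank.

The arrivals are also unusually small and enriched in taxa such as Pelagibacterales, so their presence in the vessel doesn't prove they grow there.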